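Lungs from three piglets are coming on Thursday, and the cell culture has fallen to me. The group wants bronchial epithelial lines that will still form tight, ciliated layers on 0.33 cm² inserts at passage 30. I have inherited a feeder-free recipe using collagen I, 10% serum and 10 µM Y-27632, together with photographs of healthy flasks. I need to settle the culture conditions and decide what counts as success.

The recipe leaves out oxygen, and that is the choice I cannot put off. If I default to room air, my flasks will probably match the photographs all the way to passage 30, and then the cells will almost certainly shed from the inserts within a fortnight or so. No oxygen setting after airlift is known to undo that.

So Thursday's cells go straight into the tri-gas incubator at 2% O₂ and stay there throughout expansion. At 200,000 cells/cm², I need 66,000 per insert. After two to four days to close the monolayer, I will feed basally and differentiate in the ambient incubator, continuing Y-27632 to keep the sheet intact.

Success will mean three weeks of attachment and sustained resistance, plus positive stains for both cilia and mucins. I will multiply blank-subtracted ohms by 0.33 and hope for around 1,000 Ω·cm² or more. Since the approach has had little replication, I will verify each piglet's line with and without inhibitor, and bank earlier passages as insurance.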